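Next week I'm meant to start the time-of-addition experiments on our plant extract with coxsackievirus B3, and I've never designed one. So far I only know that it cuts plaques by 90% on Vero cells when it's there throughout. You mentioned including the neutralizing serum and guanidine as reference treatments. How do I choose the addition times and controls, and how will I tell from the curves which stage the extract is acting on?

Start with a single-cycle experiment, adding the extract at intervals and harvesting everything at eight hours. You identify the stage by seeing when addition stops working, compared with your references.

1. Choose a dose that reduces single-cycle yield at least tenfold, ideally a hundredfold, without harming uninfected cells. This may exceed your plaque-assay dose, so run a pilot, including a growth curve to confirm the harvest time.
2. Bind virus at an MOI of about 5 for an hour at 4°C, wash three times, and add warm medium. That is time zero.
3. Add extract at 0, 0.5, 1, 2, 3, 4, 5 and 6 hours, in triplicate, and leave it on. Run the same series with 2 mM guanidine hydrochloride and one fixed, fully neutralizing serum dilution. If the serum has lost most of its effect by 30 minutes, add points at 5, 10 and 20 minutes.
4. Include vehicle, extract throughout, extract during binding only, and cells pretreated for two hours then washed. Harvest some wells at time zero to measure residual inoculum.
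5. At harvest, wash the cells well, freeze and thaw three times in fresh medium, and titrate. Most progeny should still be cell-associated, and washing limits carryover of serum and extract into the plaque assay.

Plot log yield against addition time. Serum will probably lose its effect within roughly the first hour, but go by your own curve, since the timing depends on the antibody as well as the virus and cells. Guanidine, which blocks RNA replication, should work for two to three hours before fading.

An extract that works only during binding suggests an effect on attachment or the particle itself, while pretreatment activity points to the cells. Tracking the serum suggests entry, falling between the references suggests uncoating or early translation, and tracking guanidine suggests replication or polyprotein processing. Activity beyond that suggests assembly. These curves show the last sensitive step, and an extract may affect several. With some viruses, escape from serum lags even behind genome release, so the serum curve alone can't separate uptake from uncoating. That may not apply to yours, but if the extract acts early, check uncoating with neutral red virus and timed illumination.

I'd check for direct inactivation first, since tannins often cause it. Incubate concentrated virus with extract for an hour at 37°C, dilute well below the active concentration, and titrate against a vehicle-treated sample.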